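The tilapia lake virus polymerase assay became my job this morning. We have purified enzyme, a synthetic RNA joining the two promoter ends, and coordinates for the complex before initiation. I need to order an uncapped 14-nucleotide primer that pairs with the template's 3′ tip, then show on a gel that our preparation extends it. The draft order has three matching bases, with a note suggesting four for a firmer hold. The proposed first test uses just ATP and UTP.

The overlap matters most, and I should choose it from where the protein puts the template. Extra matches cannot help if the bases are inaccessible.

1. I will locate the incoming nucleotide site, +1, in the structure. In this enzyme, counting from the 3′ end, base 1 sits at −1, base 2 sits at +1, and base 3 is held in a separate pocket. My primer should therefore end opposite base 2. I will order that version and, for comparison, the three-match version with the same upstream portion.

2. I will run each with ATP and UTP, then with CTP added, then with all four NTPs. The proposed test alone could fool me. Three matches can give a weak band that disappears once CTP is present. CTP pairs with base 2 and probably displaces the badly seated primer end. If a band vanishes when it should lengthen, I will go with less overlap.

3. I will include a reaction without primer, using a labelled NTP so that unprimed RNA could be seen. A blank lane would not rule out competition, because this enzyme can bind CTP without detectably starting a chain. A dinucleotide complementary to bases 1 and 2 will tell me whether the preparation is active.

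4. I will check the register by withholding one NTP. The stalled length should equal primer length plus the last position copied, minus the overlap. For a 14-mer with two matches, that is the last position plus 12. Misincorporation may add bands about two nucleotides longer. With the full mix, our joined template may give two long products roughly ten nucleotides apart, possibly from stopping at or reading through the bound 5′ hook.

The overlap effect rests on limited, qualitative evidence, and competition is only inferred. Running both primers together will show whether it holds for ours.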